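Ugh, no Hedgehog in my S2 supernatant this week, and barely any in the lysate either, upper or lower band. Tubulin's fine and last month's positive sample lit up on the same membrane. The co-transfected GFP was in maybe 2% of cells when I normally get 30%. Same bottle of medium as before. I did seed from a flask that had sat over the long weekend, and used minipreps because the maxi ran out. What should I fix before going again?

Fix the transfection, starting with fresh cells and better DNA. A drop from 30% to 2% GFP is enough to explain the missing Hedgehog, and your tubulin and positive control show that the blot worked. With both bands down, there's no reason to suspect processing or secretion.

My first suspect is the long-weekend flask, since overgrown S2 cells often transfect badly even when they look fine. Split them to about 1 million per ml and give them two or three passages, keeping them below roughly 6 to 8 million. You want them doubling about daily and at least 95% viable. Split again the day before transfection and seed at your usual density. If they haven't recovered within a week or so, thaw a new vial.

The minipreps are a close second. They can carry more endotoxin and salt, and residual RNA inflates the absorbance reading, so you may have added much less plasmid than you thought. Make a transfection-grade midi or maxi, ideally endotoxin-free, while the cells recover. Check that it is mostly supercoiled on a gel, and do a diagnostic digest if you picked a new colony. If you must use minipreps, include the optional wash, ethanol precipitate them and measure the concentration with a fluorescent dye.

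Before scaling up, do a small test on the recovered cells with the new prep in one well and this week's minipreps in another, using your usual Hh and GFP mix. Look at 48 hours. If both are back near 30%, it was probably the cells, and if only the new prep works, it was the DNA. If both stay poor, try fresh transfection reagent and newly thawed cells. With calcium phosphate, replace the HEPES-buffered saline first, as a small pH drift can ruin it.

On the real run, check GFP before collecting, and only go on to the blot if it's near normal. Put aside some of the new maxi as a known good control for the next bad week.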